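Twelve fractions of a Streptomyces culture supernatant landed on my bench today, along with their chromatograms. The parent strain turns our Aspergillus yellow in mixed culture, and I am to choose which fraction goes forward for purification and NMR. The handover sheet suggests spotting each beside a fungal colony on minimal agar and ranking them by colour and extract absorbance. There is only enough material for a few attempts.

My choice will only be as good as the colour assay. Minimal agar throughout the dish would give dense mycelium that barely shows induction, possibly because the dose per cell is too low. I could end up discarding the active fraction.

So I will grow the fungus from a 15 mm plug of minimal agar, with 1% glucose and 10 mM nitrate, set into salts agar with no added carbon or nitrogen. The thin growth beyond the plug will be my detector.

Since evidence for this design is slim, I will test it before spending any fractions. The live bacterium, on its own M79 plug, should colour the facing hyphae before contact within about a week at 30°C. The fungus alone should remain pale. Next I will replace the bacterium with 10 µL of sterile-filtered supernatant on a small plate, expecting fainter yellow. If I can hardly see it, I will reduce fungal density.

Only then will I rank the fractions against solvent blanks, confirming the induced products by LC-MS before recommending one for purification.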